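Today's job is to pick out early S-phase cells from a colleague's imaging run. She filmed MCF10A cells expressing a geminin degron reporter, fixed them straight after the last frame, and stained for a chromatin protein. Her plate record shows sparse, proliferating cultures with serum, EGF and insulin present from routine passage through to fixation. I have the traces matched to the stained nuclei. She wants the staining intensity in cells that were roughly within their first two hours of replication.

What I need is a starting time for replication in each cell. The reporter gives me the moment APC/C-Cdh1 shuts off, so I should think about whether that will serve.

It would mislead me if these cells were in their first cycle after mitogen starvation. In that setting, MCF10A cells take about another hour to show detectable EdU incorporation. Half of my two-hour window would then fall before measurable synthesis, and I would have to shift it.

Her record settles this, though. The cells had mitogens throughout and were proliferating, and in cycling cells the reporter starts rising at about the time replication begins. I can use onset directly. Adding an hour would only discard the earliest S-phase cells and let later ones in.

I'll locate the start of each sustained rise with the same detector, subtract that time from the fixation time, and keep cells with values between zero and two hours. Then I'll summarize their staining and tell her that early S phase was defined from reporter onset.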